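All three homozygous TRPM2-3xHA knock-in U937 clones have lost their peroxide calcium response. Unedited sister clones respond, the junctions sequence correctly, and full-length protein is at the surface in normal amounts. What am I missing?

My best bet is the triple tag itself, assuming it's at the C-terminus. Human TRPM2 ends in the NUDT9H domain, which must bind the ADP-ribose generated after peroxide treatment for the channel to open. Three HA copies there can nearly abolish the peroxide response, probably by disturbing that domain, while the channel still reaches the surface. Your homozygous clones have no untagged subunits to compensate.

The quickest test is to express untagged TRPM2, your exact fusion, linker included, and a single-HA version in HEK293 cells. Compare calcium responses to 0.3 to 1 mM fresh peroxide alongside empty vector. If the untagged channel responds and your fusion barely does, you have your answer. If you can patch, also compare knock-in and sister cells with 300 to 500 µM ADP-ribose and about 1 µM free calcium in the pipette. Include a lower dose, around 30 to 50 µM, because saturating agonist can hide reduced sensitivity.

If the tag is responsible, more clones won't help. Shorten it to one HA copy followed immediately by a stop codon, which largely restores function. It may not fully match the untagged channel, so compare them in HEK cells before editing again, and check that you can detect one copy, since endogenous levels will be lower. A single N-terminal HA with a flexible linker is another option, but needs the same checks, since that end also contributes to gating. The fallback is unedited cells with a knockout-validated TRPM2 antibody.

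If your triple fusion works in HEK cells but the clones lack ADP-ribose currents, sequence their whole TRPM2 cDNA and the donor. A donor error or a supposedly silent guide-blocking change could be shared by all three, and would mean re-editing with a corrected donor.

If their currents are normal at both doses, look upstream at ADP-ribose production, although responsive sisters make this less likely. Blot for poly(ADP-ribose) after 5 to 15 minutes of peroxide, and check dye loading with ionomycin. If only the knock-ins went through drug selection, retest after a week without it, at matched density.

Keep these clones frozen, as they may still be useful for biochemistry that doesn't depend on gating.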